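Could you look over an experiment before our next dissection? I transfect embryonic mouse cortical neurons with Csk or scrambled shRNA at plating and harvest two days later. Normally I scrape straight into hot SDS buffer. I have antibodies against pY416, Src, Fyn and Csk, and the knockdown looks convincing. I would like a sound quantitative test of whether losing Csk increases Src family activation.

Change the harvest so that you can examine kinase associated with the cell surface. Adaptors bring Csk to the plasma membrane, so that is where its loss should matter. A whole extract includes unresponsive internal kinase and may show almost nothing. Immunoprecipitating Src or Fyn mixes the same pools.

Treat intact, chilled cultures with sulfo-NHS-biotin in PBS (0.5 mg/mL, 30 minutes), then rinse twice with 50 mM glycine. Replace your hot SDS with cold 1% Triton X-100 buffer containing protease and phosphatase inhibitors. This substitution is essential, since the unlabeled kinases must co-purify with biotinylated proteins. Keep an aliquot of cleared extract and bind the rest to streptavidin beads.

Blot the washed bead fraction beside that aliquot and divide their pY416 signals, beads over input. Express each knockdown ratio relative to its scrambled partner, then run a one-sample t test against one across independent dissections.

A stronger bead signal with steady input supports local activation. Use your Src and Fyn antibodies on the pull-down to see whether extra recruitment contributes.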